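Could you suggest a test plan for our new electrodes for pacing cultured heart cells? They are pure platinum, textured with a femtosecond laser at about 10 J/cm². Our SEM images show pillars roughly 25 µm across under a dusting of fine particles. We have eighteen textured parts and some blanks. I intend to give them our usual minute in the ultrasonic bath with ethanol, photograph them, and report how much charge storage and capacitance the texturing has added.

Keep the batch out of the bath for now. On similarly textured Pt-10Ir, that minute can break away 5–10 µm pieces of the texture and reduce both quantities you want. Pictures taken only afterward hide the loss, and a plateau with longer sonication cannot rule it out.

The dust does need removing, since it detaches during cycling. I would use a CO₂-snow jet, which gives similar stability and generally better performance, though it still removes pieces up to 2–4 µm. The evidence is thin and does not cover pure platinum, so check as follows.

1. Assign at least three electrodes to each condition, including sonicated and uncleaned groups.

2. Secure each part for spraying, with the nozzle aimed at the laser spot, about 30° to the stage.

3. Try spraying after texturing and, using your blanks, during it. Simultaneous spraying can perform better at your fluence, but expect it to cut effective fluence by about a sixth and smooth one side of the pillars. Measure the laser energy passing through the jet.

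4. Image identical locations before and after cleaning at about 1,000×, 5,000× and 20,000×, and measure what disappears. Choose the mildest distance and duration that clear the dust. Simultaneous spraying requires comparing separate parts.

5. Run 45 voltammetry cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl.

6. Compare surfaces before and after cycling. Root-mean-square height and developed area ratio, reconstructed from SEM pairs at 0° and 15°, should change much less than on uncleaned parts. Your texture may be too deep for reliable reconstruction, so compare the images directly. Gray patches may be salt.

7. Rank the stable surfaces by ∫|I|dt over one cycle per geometric area and by capacitance per area from a Randles fit, then compare the best with blanks. Impedance at 1 kHz is unlikely to separate the cleaning methods.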